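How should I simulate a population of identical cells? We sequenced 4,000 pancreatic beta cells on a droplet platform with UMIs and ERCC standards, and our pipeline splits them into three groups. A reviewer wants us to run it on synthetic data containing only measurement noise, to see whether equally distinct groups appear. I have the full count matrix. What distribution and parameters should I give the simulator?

Use Poisson draws at your observed depths, leaving out the ERCCs. Total the endogenous UMIs in each cell to get N_i. For each gene with counts k_i, calculate M = Σk_i/ΣN_i, then draw its synthetic counts from Poisson(N_i × M). Generate many matrices, rerun the whole pipeline including gene selection, and compare cluster separation with yours.

The tempting alternative is a negative binomial tuned to the spike-ins. However, they can be considerably noisier in droplets than endogenous transcripts, so your simulation would exaggerate measurement error, especially for abundant genes. Tuning it to the beta cells would build their biology into your supposedly technical null.

Not every lab finds such clean Poisson behaviour, so test it. Across your n cells, compute V = ΣN_i(k_i/N_i − M)²/(n − 1). Scarce transcripts should fall near V = M on a log-log plot. Also repeat the simulation with a small negative binomial dispersion of 0.01 to cover plausible residual noise. Beating these nulls does not exclude artefacts such as uneven lysis.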